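Rules of thumb remember where they were made, and predict that everywhere else will be much the same.

Behavioural researchers, for example, expect mice to bury a good many marbles, and test calming drugs by looking for a drop. A mother with her litter buries hardly any. The familiar baseline predicts room for an effect where none exists.

Gene delivery has its customary doses, chosen to reach many cells. Even a fraction of one, used to start a few blood vessel malformations in newborn mice, produces dozens. Rare events are enough, and newborn vessels are possibly especially vulnerable.

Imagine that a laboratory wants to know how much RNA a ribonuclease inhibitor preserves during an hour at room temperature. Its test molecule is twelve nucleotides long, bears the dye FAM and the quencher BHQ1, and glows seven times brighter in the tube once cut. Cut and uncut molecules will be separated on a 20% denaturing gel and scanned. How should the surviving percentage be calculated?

Once again a ready-made figure invites use outside its birthplace, where it would conceal any difference. The tube supplies the expectation, as ordinary mice and ordinary doses did, and the gel is the unfamiliar case. If uncut RNA shines more there, multiplying its band by seven will flatter the inhibitor.

As it happens, BHQ1 can lose most of its quenching during the separation, probably because it is chemically altered. Uncut probe can be over half as bright as cut probe, so a half-destroyed sample could appear 80% preserved. The laboratory should run equal molar amounts of uncut and completely cut probe beside its samples, and divide the cut band's brightness by the uncut band's. With that factor, f, percent survival is 100 × f × uncut/(cut + f × uncut).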